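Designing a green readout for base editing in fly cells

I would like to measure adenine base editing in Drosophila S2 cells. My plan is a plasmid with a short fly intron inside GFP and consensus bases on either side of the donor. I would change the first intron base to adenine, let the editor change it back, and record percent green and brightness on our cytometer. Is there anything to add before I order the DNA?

Best answer: Order versions with both donor bases changed as well, and make those your default. With a mouse Vim intron and consensus flanks, GFP plasmids still fluoresce in HEK293T and N2a cells after any single substitution at the first two intron positions. That has not been established as a rule for other introns or for fly cells, but if it holds for yours, the sensor will be green before you add editor.

Here is how I would proceed.

1. Design several double mutants in which one adenine edit restores the first base. The product will still have a changed second base, which is fine if it fluoresces.

2. Transfect the intact parent, your proposed single mutant and the double mutants separately, in triplicate. Give every well a transfection marker, omit the editor, and include wells with marker alone.

3. After three days, compare percent GFP positive and intensity among marker-positive cells. The parent must be bright for a dark mutant to mean anything.

4. Pick the off state. If your single mutant is dark, your original design is usable. If only a double mutant is dark, take that. If both glow, examine your gates and look for fluorescence that does not require splicing. This comparison finds a usable construct without telling you why another one glows.

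5. Clone the expected edited product of each remaining candidate and transfect it, again without editor. Do not assume that it will be as bright as the parent.

6. Clone and test the bystander changes that your editing window allows. One in the neighboring exon can eliminate fluorescence and hide a successful donor edit.

Run your editing experiment with the candidate that starts at the marker-only background and has a strongly fluorescent product.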